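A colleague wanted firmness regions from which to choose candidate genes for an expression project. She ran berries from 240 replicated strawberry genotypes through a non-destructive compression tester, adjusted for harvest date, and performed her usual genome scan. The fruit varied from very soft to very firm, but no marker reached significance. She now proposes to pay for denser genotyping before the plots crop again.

Readings like hers come from pressing a whole berry, so each may reflect skin, flesh, size and turgor at once. A locus acting on one tissue could be diluted, and one with opposite effects on the two could vanish. Her empty scan may therefore reflect the phenotype, which extra markers would not repair.

She should spend the next harvest on hand scoring. After training together, assessors should rate skin by thumb rub and flesh by gentle squeeze, on separate nine-point scales. They should assess three ripe berries per plot on picking day, straight after compression. She can then fit each score with genotype fixed and assessor and date random, and scan the two sets of adjusted means.

Such scores can reveal loci that compression misses, though the evidence is too limited to promise it. She can check by comparing heritability and genomic predictive ability, the latter over about 100 random 80:20 splits. Unless the tester matches the scores on both, her candidate genes should come from the skin and flesh scans.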